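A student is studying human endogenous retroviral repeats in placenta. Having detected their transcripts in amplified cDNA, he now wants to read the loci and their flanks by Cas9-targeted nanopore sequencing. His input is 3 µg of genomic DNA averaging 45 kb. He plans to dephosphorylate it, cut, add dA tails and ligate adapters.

**When does phosphatase alone leave troublesome background?**

It does so with short, amplified cDNA. The plentiful 3′ hydroxyls apparently pick up adapters that then occupy pores, so they need blocking with terminal transferase and ddGTP.

**Does this input carry that burden?**

No, it is long genomic DNA. Picomoles of ends ≈ 3 × micrograms ÷ mean kilobases, giving 0.2 pmol, one thirtieth of the amount in an equal mass of 1.5 kb cDNA.

**How should he proceed?**

He should follow his plan, since ordinary dephosphorylation is adequate with so few ends.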